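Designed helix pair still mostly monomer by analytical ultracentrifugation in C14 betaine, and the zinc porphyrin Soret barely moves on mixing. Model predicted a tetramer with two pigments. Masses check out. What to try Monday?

My best bet is that too much detergent is diluting a weak association, so the pigment site never forms. On Monday I'd work through these in order.

1. Lower the detergent ratio. I'd screen about 20, 50, 100 and 200 detergents per peptide at 50 µM peptide, staying above the CMC, with one porphyrin per two helices.
2. Improve pigment delivery, since aggregated porphyrin binds very slowly. I'd mix peptides and pigment in trifluoroethanol/methanol, dry, redissolve in detergent buffer and read after an hour and overnight. A broad Soret in a peptide-free control suggests aggregation. Adding excess imidazole to that control shows the red shift to expect.
3. Check the pH. If histidine is the ligand, I want 7.5 to 8, measured after adding peptide because residual TFA can acidify it.
4. Check folding by CD. Weak minima at 208 and 222 nm would send me to DPC or DDM.

Only samples with a shifted Soret are worth centrifuging again. I'd density match the detergent with D2O and scan at both 280 nm and the Soret, since the tetramer may form only with pigment.

If the peptides are helical but nothing binds, I'll try POPC vesicles, then a disulfide-tethered pair. Binding only after tethering would point to a weak interface, while continued failure would make me redesign the pigment site.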